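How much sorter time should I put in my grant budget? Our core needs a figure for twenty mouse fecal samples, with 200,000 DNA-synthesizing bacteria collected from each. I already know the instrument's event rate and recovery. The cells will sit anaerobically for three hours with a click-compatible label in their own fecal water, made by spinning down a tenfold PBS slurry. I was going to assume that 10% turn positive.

**Best answer:** Don't budget on 10%. In fecal water that dilute, EdU positives will probably be close to zero, and no amount of instrument time fixes that. Cut it 1:1 with reduced BHI plus hemin to get broth-like labeling. Yields differ among cohorts, so run a pilot and subtract the positive fraction of a clicked no-EdU tube. Seconds per sample then equal 200,000 ÷ (corrected fraction × events per second × recovery). In the grant, promise to measure replication potential, since fed cells may behave differently from cells in the gut.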